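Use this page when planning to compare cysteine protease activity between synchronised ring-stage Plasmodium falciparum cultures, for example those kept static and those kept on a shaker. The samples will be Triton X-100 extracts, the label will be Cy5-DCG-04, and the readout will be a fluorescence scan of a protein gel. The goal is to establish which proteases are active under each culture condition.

1. **Pretreat the probe for 1 h.** Add 8 µl of water and 1 µl of 100 mM NaOH to 1 µl of 1 mM DMSO stock. This is the key step, because the untreated ethyl ester tags numerous proteins in these extracts and few of them are active cysteine proteases. Base cuts down the unwanted labelling, probably by converting ester to acid.
2. **Block a portion of each extract.** Give it 10 µM ALLN for 30 min, and give its partner solvent alone. The pair reveals any background that remains.
3. **Label both at pH 5.5.** Use 1 µl of treated probe per 100 µl reaction, giving 1 µM, for 1 h at room temperature. Identical conditions keep the intensities comparable.
4. **On a first run, add an untreated-probe pair.** With and without ALLN, it shows whether pretreatment spares the protease bands while dimming the others.
5. **Scan one equally loaded SDS-PAGE gel for Cy5.** Fluorescence alone does not identify a protease, so record only the bands missing from the blocked partner.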